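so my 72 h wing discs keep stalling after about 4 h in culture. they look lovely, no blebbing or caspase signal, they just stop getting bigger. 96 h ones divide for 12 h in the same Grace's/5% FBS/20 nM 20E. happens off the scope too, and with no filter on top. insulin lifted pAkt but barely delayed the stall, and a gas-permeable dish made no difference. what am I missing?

My best bet is extracellular adenosine, which suppresses fly cell proliferation. Larvae clear it with secreted deaminases, and young discs seem to need that help in culture more than older ones. I'd consider these, in order:

1. The medium is inhibitory. Add fresh adenosine deaminase (ADA) from dissection at 8.3 ng/ml (41.5 µl of 10 µg/ml per 50 ml). The benefit and best dose are uncertain, so compare siblings in vehicle and titrate if needed. Also try 2% FBS or another lot.
2. A nutrient or circulating factor is missing. Raising pAkt doesn't guarantee that TORC1 is active, since it also needs nutrients. Try 2.5 to 5% fly extract, or co-culture with fat body from feeding larvae, keeping insulin in. Schneider's with extract and insulin is a good alternative.
3. The 20E dose is wrong for this stage. Early third instar discs normally see very little, so 20 nM may not suit them. Compare 0, 2, 5, 20 and 50 nM.

Test ADA first, then the rest side by side if needed, off the scope, with about six discs each and 96 h discs as your positive control. Score EdU, PH3 and volume at 0, 4 and 8 h, since discs can divide without enlarging, or thicken without spreading.

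If ADA doesn't help, stain for phospho-S6 at dissection and 4 h. If it falls despite insulin, concentrate on nutrients and extract, though 20E can affect it too. If it holds, favour serum or 20E.

If nothing rescues them, use the first three hours from discs dissected at staggered ages, and check against clone growth in vivo.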